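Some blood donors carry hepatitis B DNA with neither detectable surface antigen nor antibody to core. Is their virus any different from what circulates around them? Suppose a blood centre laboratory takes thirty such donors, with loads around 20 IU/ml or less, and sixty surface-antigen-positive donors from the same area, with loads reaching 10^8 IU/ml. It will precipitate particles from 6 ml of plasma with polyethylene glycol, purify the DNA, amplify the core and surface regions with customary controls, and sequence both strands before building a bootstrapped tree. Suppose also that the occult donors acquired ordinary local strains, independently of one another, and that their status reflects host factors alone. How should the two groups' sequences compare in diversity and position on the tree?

The tree reflects whichever HBV molecules entered the PCR, so the first question is whether they belonged to the donor. At roughly five copies per IU, 6 ml at 20 IU/ml supplies about 600 genomes before losses, and many samples will supply far fewer. A nanolitre of your strongest plasma contains about as many. Stray plasma or amplicon could therefore win in an individual tube, even giving a sequence from a donor with no virus at all.

To change the group comparison, though, this would have to happen in a substantial share of the thirty samples. With customary separation of pre- and post-PCR work and clean extraction blanks, sporadic events are more plausible than wholesale replacement. Contamination also leaves a recognisable pattern: occult sequences identical to a high-load sample or to one another in both regions, often following processing batches. Independent infections should mostly carry their own substitutions, although an occasional match in a short, conserved region is unremarkable.

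Scarce template also means that a sequence may represent only one or a few molecules, so a minor variant or early polymerase error can become the consensus, and reading both strands will not correct it. That might add a base change or two, slightly lengthening a terminal branch, but it would not move a sequence to another genotype or create a shared clade.

Under your assumptions, the occult sequences should be scattered among those of the surface-antigen-positive donors, in roughly the same genotype proportions, with broadly comparable between-donor diversity and no well-supported cluster of their own. Low load within each person does not imply low diversity between people. Compare pairwise distances within genotypes, since the larger group will capture more rare variants. If a tight occult cluster or repeated exact matches appeared, I would re-extract untouched aliquots before interpreting it as a distinctive virus.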